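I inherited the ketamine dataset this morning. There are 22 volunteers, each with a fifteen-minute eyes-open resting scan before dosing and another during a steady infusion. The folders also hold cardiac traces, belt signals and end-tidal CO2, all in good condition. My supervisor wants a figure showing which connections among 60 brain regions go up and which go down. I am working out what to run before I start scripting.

My first instinct is to regress out those tidy recordings and draw the figure. But ketamine changes circulation and can change movement, and spatially patterned artefacts can outlast that regression. If there are more during infusion, I will read them as stronger connections. I could get mostly increases this way and mostly decreases after cleaning with independent component analysis (ICA), so the figure's whole message is at stake.

I will begin by plotting physiology and motion in both states to see how large the disturbance is. Then I will run spatial ICA on all 44 scans separately. FIX can propose noise labels, but I need to inspect maps, spectra and time courses both on and off the drug.

ICA misses global fluctuations, so the recordings still have a job. My primary fit will remove, in one step, the noise components, 24 motion terms, cardiac and respiratory phase terms, heart rate, respiratory volume and CO2. Images and regressors get an identical 0.01 Hz high-pass.

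I need three comparison fits, all with motion included. One uses just the recordings, one just white matter and cerebrospinal fluid, and one just the ICA noise.

Could dozens of extra regressors flip the answer simply by using up degrees of freedom? I will redraw the Fourier phases of every ICA and physiological regressor until its absolute correlation with the real one is under 0.1, then put these into the tissue fit. If I still see increases, the count is not the explanation. If it resembles ICA, I should suspect nonspecific signal loss.

For each fit, I will test atanh(r_drug) − atanh(r_baseline) across volunteers with false discovery rate correction, then tabulate rises, falls and overlap. Similar totals could hide quite different connections. Network dual regression should provide a steadier cross-check.

The combined fit gets the main panel, with the others beside it and agreeing connections marked as robust. That is a judgement, since I have no ground truth and ICA can take neural signal too. My caption will describe BOLD connectivity changes under the stated cleaning.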